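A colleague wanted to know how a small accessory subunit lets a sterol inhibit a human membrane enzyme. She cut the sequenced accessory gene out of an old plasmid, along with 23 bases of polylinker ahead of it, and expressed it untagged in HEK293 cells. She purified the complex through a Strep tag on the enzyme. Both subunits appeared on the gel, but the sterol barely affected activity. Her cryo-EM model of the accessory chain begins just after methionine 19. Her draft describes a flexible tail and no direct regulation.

A subunit lacking its first residues can still assemble, purify through its partner and give an excellent map. Neither conclusion in the draft is therefore safe yet. The polylinker bases may have shifted initiation to methionine 19, removing 18 residues, or about 2 kDa at 0.11 kDa each. That would explain both observations despite a correct coding sequence.

She should reclone with a forward primer containing only a clamp, the cloning site, a Kozak element and the start of the gene. Residue two must stay native, and the terminus untagged. She should also build a control starting at methionine 19 and sequence both plasmids from promoter through downstream junction.

Next, she should run the old, new and control complexes together on a gel resolving 1–2 kDa. Intact protein gives one band above the control. A doublet or matching band suggests truncation, which mass spectrometry can settle. Finally, she should compare specific activity and sterol dose response, including enzyme alone.

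Many leaders are harmless and the mechanism is unproven, but these checks cost less than another dataset.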